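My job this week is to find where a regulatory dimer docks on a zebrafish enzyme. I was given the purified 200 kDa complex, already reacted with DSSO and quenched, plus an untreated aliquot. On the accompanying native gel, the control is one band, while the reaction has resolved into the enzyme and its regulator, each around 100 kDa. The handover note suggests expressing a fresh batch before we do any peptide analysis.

I don't yet know when these partners separated. After DSSO, a weak association can persist in buffer and fail only inside the gel, though I can't assume that happened here.

I need gel filtration first. I will load equal concentrations of each aliquot in turn, using physiological saline buffer and a column able to distinguish 100, 200 and 400 kDa. If the reaction tracks the control, its peak gets digested. Otherwise, I will salvage whatever intact complex separates cleanly. Fresh expression is warranted only if that leaves me short.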